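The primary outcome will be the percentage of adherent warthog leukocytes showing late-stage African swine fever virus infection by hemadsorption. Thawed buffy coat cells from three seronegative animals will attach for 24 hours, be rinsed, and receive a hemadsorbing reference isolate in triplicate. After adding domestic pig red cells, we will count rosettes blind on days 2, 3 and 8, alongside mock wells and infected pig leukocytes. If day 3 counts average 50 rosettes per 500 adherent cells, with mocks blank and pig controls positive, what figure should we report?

I picture a warthog monocyte that has survived thawing, settled for a day and stayed attached through the rinse. Once infected, it makes the viral CD2v protein late in the cycle and displays it on its surface, where red cells stick. A rosette therefore marks the state that the outcome is meant to count.

Could pig red cells fail to bind a warthog cell and hide its infection? The adhesive protein is encoded by the virus, and its binding partner is on the pig red cell, so the host species should matter little. The positive pig controls show that the isolate and red cells work together, and 50 rosettes against blank mocks show that binding works on warthog cells too. A substantial undercount would need many late-stage cells to display CD2v without binding, and I see no reason to expect that.

I also consider where the cell is by day 3. It may have been infected too recently to form a rosette, or it may already have died and floated away. Either would matter for an estimate of all cells ever infected, but neither belongs in a count of adherent cells showing late-stage infection. Cell loss will probably weigh more heavily on the day 8 reading, so I would keep the days separate.

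I would report 10% of adherent leukocytes as hemadsorption-positive on day 3, from 50 divided by 500, with the rosetted cells included in the 500. I would give the three animals' values alongside that mean.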